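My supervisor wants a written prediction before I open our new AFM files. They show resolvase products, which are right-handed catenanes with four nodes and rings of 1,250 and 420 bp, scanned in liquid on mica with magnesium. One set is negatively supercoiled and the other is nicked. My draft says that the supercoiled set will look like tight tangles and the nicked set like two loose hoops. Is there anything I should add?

First find out how many crossings a small, unlinked supercoiled plasmid keeps in your deposition buffer, using its nicked form as the baseline. With magnesium, expect most to disappear as writhe shifts into twist. If they do, reverse your prediction.

Once plectonemes are scarce, the writhe caused by linking matters more. A right-handed link pushes the larger ring toward positive writhe. The nicked ring can follow that push, making a loop that the smaller ring encircles, so the crossings crowd together. The negatively supercoiled ring resists and tends to lie open, even though it is not relaxed.

To test this, count crossing regions and the branches from each, and sort all molecules into clustered, open, taut, bow-tie or unclassified shapes. Compare the proportions before excluding anything you cannot trace. Use only molecules with distinct crossings for a separate topology check.

Say in your draft that the mechanism is likely rather than proven. The effect is known for one geometry close to yours, and may not hold for other handedness, much larger rings or stronger adsorption.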